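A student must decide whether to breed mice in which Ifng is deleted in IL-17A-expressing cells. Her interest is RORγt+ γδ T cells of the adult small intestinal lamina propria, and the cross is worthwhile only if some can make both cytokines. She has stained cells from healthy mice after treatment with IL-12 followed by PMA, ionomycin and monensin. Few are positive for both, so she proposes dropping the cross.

**1. Do her plots justify that decision?**

They do not. IL-12 is poor at eliciting the very double producers her decision depends on. IL-23 reveals more of them, while IFN-γ single producers are similar with either cytokine. The likely reason is that these cells gain Tbet yet retain their type 3 identity and IL-23 receptor. Skipping priming would reveal almost no IFN-γ.

**2. What should she run before deciding?**

She should culture fresh cells at 37°C in complete medium with 40 ng/mL mouse IL-23 and no transport inhibitor. At 3 hours, she adds PMA to 50 ng/mL, ionomycin to 750 ng/mL and GolgiStop (monensin) to 1 µL/mL. She stains 3.5 hours later and calculates the percentage of live RORγt+ γδ T cells positive for both cytokines, minus monensin-only background. Because the IL-12 comparison has limited support, she should include paired wells primed with 20 ng/mL IL-12.

**3. What would support breeding the mice?**

Clear double producers after IL-23 would meet her criterion. They would demonstrate inducible capacity, leaving production in the living animal an open question.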